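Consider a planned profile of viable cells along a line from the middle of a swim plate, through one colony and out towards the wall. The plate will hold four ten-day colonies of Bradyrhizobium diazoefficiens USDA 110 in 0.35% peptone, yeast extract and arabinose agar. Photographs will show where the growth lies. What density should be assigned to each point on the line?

A photograph records scattered light, so a population too sparse to cloud the gel looks like none. Here, clear agar contains about 10⁷ CFU/ml at 4 mm outside the edge and about 10⁸ in the enclosed middle. We therefore need a signal proportional to viable numbers.

Let the density be N. Dispersing 100 µl of agar in 900 µl of sterile water gives N/10. Further tenfold steps bring the total dilution to D, and a 20 µl drop then yields C = N × D × 0.02 ml colonies on average. Hence:

N = C ÷ (0.02 ml × D)

For N = 10⁷ and D = 10⁻⁴, C is 20, making triplicate drops from 10⁻² to 10⁻⁶ a sensible starting range, extended to 10⁻⁸ within the colony. Count after five days.

Contamination raises C and poor recovery lowers it, so include uninoculated and spiked agar. Sample inward at about 16, 8, 4 and 2 mm with fresh tips, then the middle and the colony.

If a point clearly exceeds the blank, check for tagged cells in place by fluorescence microscopy and plot N if they are resident. If it matches the blank with good recovery, plot it as below detection.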